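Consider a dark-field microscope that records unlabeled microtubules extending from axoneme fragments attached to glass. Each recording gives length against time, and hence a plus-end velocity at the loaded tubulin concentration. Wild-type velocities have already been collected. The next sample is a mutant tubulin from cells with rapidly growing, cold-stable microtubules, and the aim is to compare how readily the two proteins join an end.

Subunits arrive in proportion to concentration C and leave at a roughly constant rate, giving v = kC − b. Loaded concentration approximates C only while assembly in solution is negligible, which for this mutant may require loadings too low for wild type. Therefore, dilute the pure mutant well into that territory first. Because dv/dC = k throughout, slopes remain comparable across separate ranges.

If no loading works, compare C/2 of each protein against wild type at C. Choose C so that wild type demonstrably cannot grow at C/2, and growth then implicates the mutant. This little-tested fallback characterizes only the mixture.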